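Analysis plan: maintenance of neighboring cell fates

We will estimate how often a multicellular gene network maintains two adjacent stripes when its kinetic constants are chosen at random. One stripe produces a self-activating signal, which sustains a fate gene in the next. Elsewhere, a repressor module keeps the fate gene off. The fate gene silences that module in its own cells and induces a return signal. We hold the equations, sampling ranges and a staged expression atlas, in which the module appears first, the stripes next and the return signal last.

Success counts in such a screen arise from integrating each parameter set from a chosen state and scoring where it settles. A failure can therefore mean either that the pattern cannot be held or that the trajectory missed it. Were we to start the repressor module empty, the signal could lock the fate gene on in the wrong cells before repression developed. The real tissue has no such delay.

Our main safeguard will be to compute the existing background separately for every draw.

1. We will use the atlas to identify all module RNAs and proteins present when the stripes appear.
2. We will isolate the module in one cell, with the fate protein and return signal at zero, and solve dx/dt = 0 for all its species. We will use a root finder from several guesses to check uniqueness, since integration could end partway through an oscillation.
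3. The solution will initialize all cells outside the fate stripe, including signaling cells. Inside that stripe, the module will start at zero.
4. Each stripe's defining RNA and protein will start at the scaled maximum of 1. Absent species, and any whose induction is under test, will remain at zero.
5. As an optional, minor refinement, we may equilibrate signal transport and decay with its RNA held at 1 in the source stripe.

We will also test steady levels against half-maximal constants. The signal must exceed its autoactivation constant in source cells, remain below it in neighbors after import, and exceed the fate gene's activation constant at the receiving cell. The repressor must exceed its repression constant wherever the fate protein is absent. Frequent simulation failures among passing draws will point to initialization.

We will report success from both empty and equilibrated backgrounds on the same draws. A severalfold gap is plausible, although that expectation comes from a single model. We will note that equilibration approximates early expression and eases the task by starting nearer the target.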